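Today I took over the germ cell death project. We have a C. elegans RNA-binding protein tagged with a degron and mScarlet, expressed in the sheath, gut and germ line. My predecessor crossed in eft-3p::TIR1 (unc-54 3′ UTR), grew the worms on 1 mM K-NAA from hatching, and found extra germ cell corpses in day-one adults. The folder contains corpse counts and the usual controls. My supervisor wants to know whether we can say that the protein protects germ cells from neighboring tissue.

First I must measure mScarlet in the germ cells themselves, at the same dose, duration and age. Though built for the soma, eft-3p::TIR1 can remove much of a germline target, and corpse counts from the usual controls would never reveal that. The evidence involves one protein, and other labs' experience varies, so ours needs its own check.

I will cross in an independent germline marker, focus midway through the gonad and average three distal patches. What remains is (test − background)/(reference − background). My background worms need driver and marker without the tag, and my reference worms need the tag without TIR1. Every driver gets this measurement, on and off auxin, since either sun-1p or eft-3p can degrade some target untreated.

Then I will compare sun-1p with lim-7p and ges-1p. Extra corpses with sun-1p mean a germline role. None, despite equally deep depletion, means germline loss isn't enough. Extra corpses from a somatic driver with germline signal intact would justify our claim, which I would cross-check with germline-restricted versus whole-animal RNAi. For now, the site is unresolved.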